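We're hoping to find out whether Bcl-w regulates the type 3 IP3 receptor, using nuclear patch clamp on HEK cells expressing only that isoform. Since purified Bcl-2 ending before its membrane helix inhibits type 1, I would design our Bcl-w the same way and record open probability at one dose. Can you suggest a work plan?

Begin with uncut Bcl-w, because Bcl-2 cannot predict what its relatives tolerate. The same deletion leaves Bcl-xL stable and folded, yet unable to inhibit type 1 at a dose that works with the tail present.

For your pair the answer is unknown, so record long and short versions side by side with vehicle, below saturating IP3. Beforehand, exclude tail clipping by intact mass and check function separately, for instance against Bax on liposomes. A silent short version needs higher doses before you label it inactive. Stay with full-length unless the two prove equally effective.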